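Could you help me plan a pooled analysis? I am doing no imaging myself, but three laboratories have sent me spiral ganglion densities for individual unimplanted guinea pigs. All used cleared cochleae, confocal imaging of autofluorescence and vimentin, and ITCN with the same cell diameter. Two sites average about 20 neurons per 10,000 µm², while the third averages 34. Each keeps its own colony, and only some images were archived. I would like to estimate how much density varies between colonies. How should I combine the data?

Establish which ITCN each site used before fitting anything. The UC Santa Barbara version has an adjustable threshold, while the official ImageJ website's version reportedly runs only at 0.0 and returns around 1.6 times the manual count. Matching cell diameters does not remove that difference, and your model would attribute it to the colonies. A mean above 30 makes the third site the first one to ask.

1. Request each site's download source, recorded threshold and a screenshot of the plug-in window. Treat a missing threshold field as 0.0. Do not correct a dataset merely because it is high.
2. Wherever images counted at 0.0 survive, have them rerun in the Santa Barbara version at 0.1. Width and minimum distance should suit the local pixel size, starting from a 17 µm diameter and 8.5 pixels at 10×.
3. Confirm that each site outlined Rosenthal's canal in about five mid-modiolar sections per region and calculated density as 10,000 × count / area in µm².
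4. Ask for blind hand counts of identical areas from every turn. Divide the manual total by the original automated total, and use that site's factor for animals that cannot be recounted.
5. Where neither recounting nor calibration is possible, multiply densities obtained at 0.0 by 0.63. Your 34 would become about 21, removing most of the gap. Never apply this factor to values obtained at 0.1.
6. Compare sites using one value per animal, both with and without the converted data. List each site's plug-in source, threshold and correction.

The evidence behind 0.63 is narrow, so keep to whole-cochlea means and do not interpret small remaining differences as biological. Regional comparisons need a factor for each turn, and a site with different optics or another software release needs its own calibration.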